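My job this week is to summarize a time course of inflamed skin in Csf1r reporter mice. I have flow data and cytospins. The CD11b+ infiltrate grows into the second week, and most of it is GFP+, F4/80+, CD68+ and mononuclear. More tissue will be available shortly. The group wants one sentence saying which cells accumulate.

A quick verdict of "macrophages" could misname the largest population. Ly6G+ cells that probably have no monocyte origin can show all these features and arrive after monocytes, so neither agreement nor lateness helps me. I need Ly6C and Ly6G (1A8) staining across the time course, splitting CD11b+ singlets on those before reading anything else. Separate CX3CR1 reporter mice would help with origin. How common these cells are outside infection is unclear, so I will count them. Unless most of the infiltrate proves Ly6G−, my sentence will say "myeloid cells" and list their markers.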